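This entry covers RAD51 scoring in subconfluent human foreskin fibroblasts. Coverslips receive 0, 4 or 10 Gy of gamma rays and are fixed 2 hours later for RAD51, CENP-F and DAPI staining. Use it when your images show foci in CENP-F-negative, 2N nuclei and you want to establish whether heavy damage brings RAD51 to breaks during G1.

Such nuclei can arise when a cell irradiated in G2 or mitosis divides before fixation, which is possible even at 10 Gy. CENP-F reports only the final phase, and EdU added shortly before exposure misses these daughters.

1. Prepare every dose, including sham, with vehicle and with 50 ng/mL nocodazole. Treat continuously from 1 hour before irradiation until fixation, so that damaged cells cannot divide into G1.
2. Check the drug's action. Shams should accumulate mitoses without anaphases or telophases, and irradiated S/G2 cells should still recruit RAD51.
3. Calibrate the CENP-F threshold against EdU, because early S cells stain weakly. Discard borderline, mitotic and 4N nuclei.
4. Score about 200 G1 nuclei per set in three experiments, subtracting each treatment's own sham to remove background.
5. Compare the responses. Disappearance in nocodazole points to carry-over, which may account for the whole signal. Persistence supports G1 recruitment, and a partial fall suggests both.
6. Stain for RPA, since RAD51 needs resected DNA.

The evidence is limited to one line and time point, with division inferred. Live tracking can check it directly.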